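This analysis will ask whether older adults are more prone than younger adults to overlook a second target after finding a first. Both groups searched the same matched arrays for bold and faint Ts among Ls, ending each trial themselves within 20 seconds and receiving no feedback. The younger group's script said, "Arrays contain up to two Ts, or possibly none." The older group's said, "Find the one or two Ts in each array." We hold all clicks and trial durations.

Only the older group was promised a target. That promise encourages searching until the first find, which raises single-target accuracy while leaving dual-target accuracy about the same. It could therefore create an apparent age difference in subsequent search misses.

We will calculate each participant's effect as P(bold hit alone) × P(faint hit alone) − P(both hit), and compare the groups on the product and on dual-target accuracy separately. A difference confined to the product will not be read as poorer second-target detection.

We will also compare total search times for single-target hits and misses, setting timeouts to 20 seconds. Misses concentrated at the deadline, with extra false clicks, would suggest an inflated baseline.

Wording might shift the estimate by a factor of about three, but that size is too uncertain to use as a correction. We will quote both scripts and state that age and wording are confounded. Before attributing a difference to age, we will test new groups who are both told "zero, one or two," with some empty arrays and the option to finish without clicking.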